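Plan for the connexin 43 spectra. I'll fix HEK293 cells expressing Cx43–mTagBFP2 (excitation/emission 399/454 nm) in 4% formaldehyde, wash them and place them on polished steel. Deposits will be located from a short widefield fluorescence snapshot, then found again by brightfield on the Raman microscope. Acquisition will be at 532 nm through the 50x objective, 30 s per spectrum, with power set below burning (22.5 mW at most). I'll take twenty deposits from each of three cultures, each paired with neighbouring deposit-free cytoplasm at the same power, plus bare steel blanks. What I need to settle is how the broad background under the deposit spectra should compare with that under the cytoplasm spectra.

A misleading background would have to arise specifically in the deposits, where neither steel blanks nor neighbouring cytoplasm could reveal it. The obvious candidate is the tag, since even weak fluorescence can overwhelm Raman scattering. However, 532 nm lies far beyond the absorption band of mTagBFP2, and two-photon excitation by a continuous laser at this power is negligible.

A subtler route is a green-absorbing form of the tag, present from maturation or produced during the violet snapshot. This would need to be abundant and stable enough to emit through a 30 s acquisition. A short snapshot should convert little, and milliwatts of focused light would rapidly bleach a trace population, so a dominant contribution is unlikely.

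Formaldehyde-fixed material also autofluoresces weakly, but both locations share the same fixation and substrate. A denser or thicker deposit may raise the baseline modestly, along with its protein bands.

The deposit spectra should therefore have a broad background similar to that of neighbouring cytoplasm, perhaps slightly higher where there is more material, with no large fluorescence pedestal from the tag. Raman bands should remain readable at both locations after the same routine baseline correction.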